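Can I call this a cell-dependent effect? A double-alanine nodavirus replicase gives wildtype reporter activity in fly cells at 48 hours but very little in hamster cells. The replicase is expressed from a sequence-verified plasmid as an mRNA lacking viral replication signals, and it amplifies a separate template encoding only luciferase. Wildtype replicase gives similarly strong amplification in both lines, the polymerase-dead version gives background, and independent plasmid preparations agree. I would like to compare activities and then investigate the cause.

Yes, you can analyse this in the ordinary way. A normal signal in just one host is suspect when the mutation lies on the RNA being copied. There, polymerase errors can restore wildtype sequence, which then outgrows the mutant, and you must sequence the replicated RNA before interpreting the reporter.

Your replicase, however, comes from an mRNA that is not replicated, and the amplified template carries none of its coding sequence. A rare corrected message has no way to multiply, so the activity belongs to the mutant protein. Sequencing the amplified RNA would tell you nothing about those residues.

Normalise each well for transfection efficiency, then calculate within each line:

Relative activity = (mutant − polymerase-dead) / (wildtype − polymerase-dead).

Compare those values across independent transfections. Include an earlier reading or a lower plasmid dose to make sure the fly signal has not simply reached a ceiling, and blot for mutant and wildtype replicase in both lines. If the difference holds at comparable protein levels, go on to test causes such as culture temperature and host factors.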